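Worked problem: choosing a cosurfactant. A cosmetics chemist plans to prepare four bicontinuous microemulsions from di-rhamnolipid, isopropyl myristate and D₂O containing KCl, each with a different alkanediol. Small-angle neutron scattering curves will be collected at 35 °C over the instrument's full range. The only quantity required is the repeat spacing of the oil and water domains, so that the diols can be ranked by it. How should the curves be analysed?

Di-rhamnolipid microemulsions need special care when the high-q tail is used to describe the film, because even good Porod fits give unusually low roughness and an area that is high for the domain size. This problem asks only for spacing, which comes from the correlation peak and involves no Porod parameter. The usual treatment therefore applies. Subtract the background and fit each peak to the Teubner–Strey expression, I ∝ 1/[(k² + ξ⁻²)² − 2(k² − ξ⁻²)q² + q⁴], where ξ is the correlation length. Calculate the period d = 2π/k, and rank the four diols by d.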